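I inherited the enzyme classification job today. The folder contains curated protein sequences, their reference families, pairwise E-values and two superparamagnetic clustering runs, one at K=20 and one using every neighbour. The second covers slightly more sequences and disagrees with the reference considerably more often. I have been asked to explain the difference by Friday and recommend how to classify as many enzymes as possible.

These outputs come from rebuilding the whole graph, so settled enzymes acquire links too. They could be producing most of the extra errors while newcomers are mostly correct. That pattern is thinly documented, so I will check it: the error change equals the change among shared sequences, plus errors among gained ones, minus former errors among lost ones. If it holds, I will step through K=2, 6, 20, 64 and all neighbours, freezing clusters that melt without splitting and carrying forward only their most central members alongside unassigned sequences.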